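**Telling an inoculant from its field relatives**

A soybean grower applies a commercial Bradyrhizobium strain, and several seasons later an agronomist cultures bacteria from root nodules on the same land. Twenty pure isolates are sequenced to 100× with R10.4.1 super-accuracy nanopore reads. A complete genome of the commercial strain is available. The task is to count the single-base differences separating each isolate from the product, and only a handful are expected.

Map the reads and use both Clair3 and BCFtools. Clair3's `--haploid_precise` option can silently discard real SNPs mislabelled as heterozygous, yet accepting every heterozygous call does more harm than good. Pool both callers' filtered sites, then recount bases in every isolate, recording N unless both strands give a clear majority. Recounting Clair3's sites alone cannot reveal SNPs lost from all carriers. Retain uniquely mapped repeats of normal depth, since long reads resolve them. Mapping does not always beat assembly, so validate both against Illumina for your species and check borderline matches with polished assemblies.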